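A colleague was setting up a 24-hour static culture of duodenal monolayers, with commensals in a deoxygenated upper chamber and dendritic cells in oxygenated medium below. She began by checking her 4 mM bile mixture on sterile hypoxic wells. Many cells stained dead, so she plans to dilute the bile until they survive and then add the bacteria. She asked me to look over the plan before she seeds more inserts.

Her check could discard a working dose. Under apical hypoxia, bile alone and commensals alone can each destroy an epithelium that survives both together, so diluting the bile may simply permit overgrowth. She should run 0, 2, 4 and 8 mM with and without bacteria, keeping dendritic cells and hypoxia throughout. She should then choose the dose nearest the fasted 4 mM whose inoculated wells match sterile, bile-free hypoxic wells in viability and Lucifer Yellow permeability. Single-component wells need not pass. Evidence for this protection is narrow, so each donor and consortium needs checking.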